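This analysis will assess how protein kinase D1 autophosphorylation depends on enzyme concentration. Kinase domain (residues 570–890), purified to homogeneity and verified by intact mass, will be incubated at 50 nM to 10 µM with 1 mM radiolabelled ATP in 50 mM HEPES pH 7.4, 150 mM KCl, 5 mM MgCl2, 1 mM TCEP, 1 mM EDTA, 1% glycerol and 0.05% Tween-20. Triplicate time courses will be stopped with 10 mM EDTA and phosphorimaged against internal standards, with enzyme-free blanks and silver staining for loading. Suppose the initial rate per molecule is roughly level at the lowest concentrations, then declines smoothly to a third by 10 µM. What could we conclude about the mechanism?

Let's start with what the screen detects, which is radioactive phosphate attached to protein. With homogeneous kinase, blanks and calibrated loading, we can convert that to phosphate incorporated per molecule. If two free molecules had to meet to react, this rate would rise with concentration and eventually saturate. If each phosphorylated itself and ignored its neighbours, the rate would stay flat. We have a flat region followed by a fall, so something inhibits at higher concentration.

Could we get that fall without any self-association? At 10 µM enzyme, one phosphate per molecule consumes only 1% of the ATP, and initial rates use less, so depletion and ADP inhibition are poor candidates for a threefold drop. We also have roughly 3 mM free magnesium after allowing for EDTA and ATP, far more than the protein could sequester.

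Could aggregation hide active enzyme? Silver staining would still count aggregated protein, but we would need about two-thirds of it inactivated at 10 µM. That is only about 0.4 mg/ml of a purified domain in physiological salt with reductant and detergent. Loss on that scale is unlikely, and a smooth decline fits an ordinary binding equilibrium well.

Finally, could the plateau represent reaction in trans within an already saturated dimer? We would need a dissociation constant well below 50 nM, plus a second, inhibitory association to explain the decline. That is possible, but one monomer–dimer equilibrium explains both features.

We can reasonably conclude that the data support autophosphorylation in cis, inhibited by self-association at higher concentrations, most simply through a less active dimer forming in roughly the micromolar range. The kinetics alone do not establish the oligomer's size or whether it is completely inactive. Measuring solution mass across this range, or removing the decline with an interface mutant, would establish the dimer's role.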